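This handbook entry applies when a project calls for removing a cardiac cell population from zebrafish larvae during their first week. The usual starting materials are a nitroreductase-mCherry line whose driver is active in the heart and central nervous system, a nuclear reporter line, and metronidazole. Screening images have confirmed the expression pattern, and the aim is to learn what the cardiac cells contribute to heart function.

A quick bath experiment can credit cardiac cells with effects caused by losing neural cells.

1. Cross in the nuclear reporter, so that counts can confirm cell loss.
2. Inject metronidazole or matched vehicle into the caudal vein during days 3 to 5. This vein drains to the heart, so whole-body dilution can understate cardiac exposure. Nervous tissue, although permeable, may receive too little for ablation.
3. Pilot dose and single versus daily injections. Choose the lowest exposure that depletes the heart, to limit damage elsewhere.
4. On day 6, calculate 1 − treated mean / vehicle mean from background-subtracted mCherry in heart and retina. Lower the dose if both fall, because selectivity has been lost.
5. Begin with about eight larvae per group. Showing sparing takes more, so use 16 × (standard deviation / smallest important difference)² and require a retinal confidence interval excluding unacceptable loss.
6. Inspect brain, spinal cord and gut where they matter, since support is limited to one driver and sparse retinal data.
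7. Confirm the phenotype with separately controlled laser ablation, because agreement argues against drug toxicity or brain damage.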